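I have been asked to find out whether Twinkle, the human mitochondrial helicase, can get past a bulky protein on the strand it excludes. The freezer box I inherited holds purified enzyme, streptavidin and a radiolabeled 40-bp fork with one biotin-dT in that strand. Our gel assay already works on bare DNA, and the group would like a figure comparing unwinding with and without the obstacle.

Ordinarily I would coat the fork with streptavidin and then add enzyme, but a faint product band could then mean that Twinkle never got on. With CMG, an obstacle already sitting on a short fork can cost about half the product, probably at loading. I don't know whether Twinkle shares this sensitivity, so I need to test it.

My main reaction will have Twinkle bind naked fork under conditions that allow loading without unwinding. Next comes a saturating amount of obstacle, and finally ATP with excess free biotin. Alongside it I will run one tube with the obstacle added first and one without any. If only the obstacle-first tube suffers, I will blame loading.

I should also order traptavidin. Streptavidin holds on to biotin-dT in a single strand but slips off the duplex, and I might credit that to Twinkle. Before spending enzyme, I will incubate the bound fork with free biotin for the assay's length, at its temperature. If much of the gel shift disappears, I will reorder the oligo with a PEG4 spacer.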